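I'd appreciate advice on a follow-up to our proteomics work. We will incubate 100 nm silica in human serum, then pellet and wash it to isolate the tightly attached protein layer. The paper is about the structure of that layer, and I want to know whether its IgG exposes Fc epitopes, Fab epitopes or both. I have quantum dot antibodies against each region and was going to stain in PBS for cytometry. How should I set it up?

Go ahead in PBS. Buffer staining misleads when it is used to predict binding in serum, where these probes can give a fifth of the signal or less. You are asking which epitopes the firmly bound layer exposes, and washing and labelling in buffer is the right measurement for that.

Wash thoroughly to remove free IgG. Set the scatter threshold so that unbound quantum dots don't trigger events, then start with silica at 1 mg/mL and increase it until side scatter is distinct from background. Many particles contribute to each event, so equalise the concentration across tubes after pelleting.

Titrate each antibody separately, allowing an hour at 37 °C on a shaker. Acquire without another wash and subtract the corresponding probe-only blank. An irrelevant antibody on the same dots will show any nonspecific sticking. A plateau clearly above that control indicates that the epitope is exposed.

You need no depleted-serum arm for this paper. Report the two curves as Fc and Fab epitope exposure on the washed corona.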